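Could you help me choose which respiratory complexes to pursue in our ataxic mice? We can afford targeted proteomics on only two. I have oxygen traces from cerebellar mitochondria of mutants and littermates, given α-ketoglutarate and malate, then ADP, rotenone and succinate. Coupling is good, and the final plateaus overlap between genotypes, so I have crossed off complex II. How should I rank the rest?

Crossing off complex II now could discard a real deficit. Despite rotenone, earlier α-ketoglutarate can depress succinate respiration by over a third and hide genotype differences, probably because it favours formation of oxaloacetate, a complex II inhibitor. Glutamate removes oxaloacetate.

Before ranking anything, rerun both genotypes with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and finally 10 mM succinate. Base your shortlist on those plateaus, which may still match. Evidence for this masking is limited, so run your original mixture alongside.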